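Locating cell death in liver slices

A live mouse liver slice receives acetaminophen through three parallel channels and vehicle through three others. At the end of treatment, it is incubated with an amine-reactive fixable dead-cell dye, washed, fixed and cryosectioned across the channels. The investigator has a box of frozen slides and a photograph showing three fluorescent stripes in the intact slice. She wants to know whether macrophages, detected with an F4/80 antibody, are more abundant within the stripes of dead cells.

Rehydrate the sections, immunostain them and image both labels together. Compare the F4/80-positive fraction of tissue area in equally sized regions over the stripes and the vehicle channels.

The choice of dye makes this safe. Hoechst and SYTOX Green bind DNA noncovalently and, when applied to live tissue, can spread to all nuclei once the sections are wetted, even after fixation. Their patterns must therefore be imaged dry first. An amine-reactive dye is covalently attached to cellular proteins, so it stays in the cells it labeled and needs no dry image.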